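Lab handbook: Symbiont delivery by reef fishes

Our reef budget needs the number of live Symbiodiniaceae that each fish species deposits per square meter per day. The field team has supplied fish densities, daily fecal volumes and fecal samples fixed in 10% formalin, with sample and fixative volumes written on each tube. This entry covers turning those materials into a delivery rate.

A rate built on all intact cells would probably be too high, because dead symbionts can look normal. Trypan blue reportedly still distinguishes cells that were alive when fixed.

1. Fix healthy cells, heat-killed cells and known mixtures, then store and process them like the samples. The evidence is thin, so confirm that they separate. Otherwise, report only intact cells.
2. Homogenize for five seconds in a hood and filter through 120 and 20 µm mesh to remove clumps and debris.
3. Mix three parts filtrate with two parts 0.4% trypan blue. Wait five minutes every time, so tubes are comparable.
4. Make eight hemocytometer counts. Golden-brown symbionts excluded the dye and count as alive at fixation, while blue ones were already dead.
5. Multiply the brown concentration by the total fixative and stain dilution to recover live cells per milliliter of feces.
6. Average across fish, keeping zeros to avoid inflation, and multiply by daily fecal volume per fish and fish per square meter.

The rate does not establish how many cells can divide.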